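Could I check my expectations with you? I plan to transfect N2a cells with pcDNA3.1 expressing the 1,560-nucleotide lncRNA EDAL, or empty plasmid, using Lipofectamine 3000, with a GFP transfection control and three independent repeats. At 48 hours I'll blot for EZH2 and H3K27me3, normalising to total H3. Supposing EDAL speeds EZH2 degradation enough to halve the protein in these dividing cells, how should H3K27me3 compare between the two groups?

Let's start with what sets the level of the mark. EZH2, within PRC2, writes H3K27me3, while demethylases, histone turnover and replication remove or dilute it. Each S phase brings in new histones, and trimethylation is slow to catch up, so less enzyme should leave us with less mark.

Do we have enough time? If we allow roughly 12 to 24 hours for expression and EZH2 loss, and take N2a doubling as roughly a day, we get about one division or a little more with reduced enzyme. That is enough for dilution to show, though we may not reach the new steady state. Untransfected cells would soften the effect, but if our blot shows EZH2 halved across the whole lysate, we have already counted them.

Could the remaining EZH2, helped by EZH1, keep up? To erase the difference, the cells would need about twice the methylating capacity they use. Some buffering is likely, but EZH1 is the weaker enzyme, and dividing cells continually have to rebuild the mark. We should expect this to shrink the drop more than abolish it.

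So we expect lower H3K27me3 relative to total H3 with EDAL than with empty plasmid. The fall will probably be smaller than the fall in EZH2, with a rough estimate of 20 to 40 percent at 48 hours. Total H3 is the right denominator, and provided the cells stay subconfluent and both histone signals are in the linear range, we can run this as planned.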